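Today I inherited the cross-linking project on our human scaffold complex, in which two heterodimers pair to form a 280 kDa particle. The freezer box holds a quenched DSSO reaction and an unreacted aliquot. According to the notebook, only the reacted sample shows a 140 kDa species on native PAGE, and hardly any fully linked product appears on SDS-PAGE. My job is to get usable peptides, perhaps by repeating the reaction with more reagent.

More DSSO will not help if the heterodimers touch through a patch without suitable lysines. Nor do I know that they have parted in solution, since electrophoresis itself can split a modified complex. What I need first is size-exclusion chromatography. I'll inject each aliquot at matching concentration in physiological buffer, on a column separating the particle from half and double its mass. Whatever forms a clean peak at the unreacted position goes forward for digestion, even if it splits on another gel. Only poor recovery would justify remaking the batch.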